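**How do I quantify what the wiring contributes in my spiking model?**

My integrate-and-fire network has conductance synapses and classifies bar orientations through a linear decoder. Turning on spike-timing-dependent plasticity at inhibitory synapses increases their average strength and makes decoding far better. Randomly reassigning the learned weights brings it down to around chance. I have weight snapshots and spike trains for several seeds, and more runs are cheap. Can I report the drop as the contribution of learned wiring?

**Best answer**

That drop includes any damage caused by reassignment. Your rule gave strongly driven cells strong inhibition, and shuffling hands some of them weak inhibition, which can destabilize activity. Meanwhile, a network that never learned anything may recover nearly all your gain once it has the same overall excitation/inhibition balance. That is the comparison to make.

1. Calculate the balance before and after learning: g = (G_I × τ_I × |V_rest − V_I|)/(G_E × τ_E × |V_rest − V_E|). G is mean peak conductance including the weights, τ is decay time, V_rest is resting potential, and V_I and V_E are reversal potentials.

2. Generate random weights from your **initial** distribution. This choice matters most, because drawing from the learned distribution amounts to another shuffle. Multiply inhibitory weights by g_trained/g_initial, keep the inputs, and turn plasticity off. If excitation also moved substantially, consider matching the mean of each connection type.

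3. Compare this network with the trained one while presenting bars. Look at rates, interspike interval variability, pairwise correlations, and variance in the leading principal components. Asynchronous irregular firing roughly means rates under 20 Hz, coefficients of variation of 0.8–1.5, and mean correlations under 0.05. If the regimes disagree, sweep g and select it on these statistics.

4. Run the same checks on a copy shuffled within connection types.

5. Freeze the initial, trained, matched and shuffled networks and give each a newly fitted decoder. From held-out accuracies, report F = (trained − matched)/(trained − initial), with an interval across seeds.

If F is near zero, the right activity regime is enough for your task. If the trained network beats random ones with comparable dynamics, you have support for learned wiring. A shuffled score below the initial score warns of damage.

Also try more closely spaced orientations, since scores near ceiling can hide a structural advantage.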